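A biochemist using BioID, in which an enzyme marks surrounding proteins with biotin, naturally assumes that an unmarked protein was far away. Yet some proteins stay faint even when attached to the enzyme itself, possibly because they offer few sites for marking.

A sensor engineer similarly assumes that a DNA probe giving no signal has not bound its target. At some temperatures, though, it binds silently, probably because it no longer needs to refold. Each assay sees only those positives that also clear a second hurdle.

**Exercise**

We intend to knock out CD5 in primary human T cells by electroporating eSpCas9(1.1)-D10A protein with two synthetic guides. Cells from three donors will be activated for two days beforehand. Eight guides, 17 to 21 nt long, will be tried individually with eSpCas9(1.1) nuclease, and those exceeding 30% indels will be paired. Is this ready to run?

**Solution**

This selection also contains a second hurdle, so it risks undercounting useful candidates. Nicking is the equivalent of being nearby or bound, while cleaving the other strand is the equivalent of taking the mark or refolding. The cutoff could remove half of the best pair.

Revise the plan. With plasmid delivery, weak nuclease guides can succeed in matching nickase pairs, for reasons still uncertain. Protein delivery needs its own check, so drop the cutoff, retain every spacer length, and electroporate the nickase with all opposite-strand, PAM-out pairs up to roughly 100 bp apart. Include single-guide and non-targeting controls for each donor, rank pairs by CD5 loss, and sequence the leaders across both nicks.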